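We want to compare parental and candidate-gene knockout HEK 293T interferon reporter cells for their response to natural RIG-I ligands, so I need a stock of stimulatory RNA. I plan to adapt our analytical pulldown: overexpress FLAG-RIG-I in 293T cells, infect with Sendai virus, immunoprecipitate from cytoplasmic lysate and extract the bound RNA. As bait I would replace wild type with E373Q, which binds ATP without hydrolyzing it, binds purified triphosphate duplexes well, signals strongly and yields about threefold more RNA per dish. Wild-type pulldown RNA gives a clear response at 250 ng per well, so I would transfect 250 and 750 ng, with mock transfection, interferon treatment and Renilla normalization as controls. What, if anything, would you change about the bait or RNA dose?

The case for E373Q rests on its threefold yield, which helps only if the extra RNA is stimulatory. Good binding to purified triphosphate duplexes shows that the mutant recognizes a proper ligand, but not what it selects in cytoplasm, where host RNA is in vast excess.

ATP hydrolysis contributes to that selection by helping RIG-I release RNAs that lack the right end. A mutant that binds ATP without hydrolyzing it stays on abundant structured host RNA, including ribosomal RNA. This would explain both the larger yield and the strong signaling, so neither is evidence of more viral ligand. Constitutive signaling before infection could also restrict Sendai replication and reduce the ligand available.

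Once extracted, the RNA must activate the reporter cells' own wild-type RIG-I, which should largely ignore those host species. I would therefore expect less activity per nanogram, although this has not been measured, and the 250 ng benchmark would not transfer.

Could the higher dose compensate? If viral ligand recovery per dish were unchanged, 750 ng would merely match 250 ng of wild-type material and use the same number of dishes. It would also need more transfection reagent and carry more host RNA that could engage other sensors or affect translation, complicating any knockout difference. Mock transfection, interferon treatment and Renilla normalization would not reveal which RNA drove the response.

The FLAG tag, overexpression and Sendai infection can also influence what is recovered, but they already yield active RNA in your wild-type preparation. The bait substitution is what puts that activity in doubt.

Keep wild-type FLAG-RIG-I, scale up the number of infected dishes, and pool the RNA into one stock for both cell lines. With that material, use 250 and 750 ng and your controls as planned.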